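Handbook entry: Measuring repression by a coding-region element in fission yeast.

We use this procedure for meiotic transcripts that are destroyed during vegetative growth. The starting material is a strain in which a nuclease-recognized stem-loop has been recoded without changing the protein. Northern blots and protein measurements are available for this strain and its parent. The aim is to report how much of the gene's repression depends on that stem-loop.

The usual practice is to confirm that cutting stops and credit the element with whatever expression returns. However, recoding can introduce a splice acceptor that feeds spliceosome-mediated decay, making the element look weaker than it is.

1. Scan the edit for new pyrimidine-adenine-guanine motifs downstream of a donor, branch point and pyrimidine-rich tract. Avoid them, because they can become acceptors.
2. Remove a few codons from the loop, keeping the frame, for an independent comparison. Verify protein function and loss of cutting.
3. Amplify cDNA across the donor, edit and native acceptors, and sequence extra products. An exosome mutant exposes short-lived ones.
4. Inactivate the donor in the parent and both mutants. Added splicing is implicated if this lifts the recoded strain to the deletion's level while barely affecting the parent.
5. Report repression from an allele with no new junctions, sampling several times and conditions because the routes can vary.

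The evidence comes from a single budding yeast gene, so let these controls decide whether it applies here.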